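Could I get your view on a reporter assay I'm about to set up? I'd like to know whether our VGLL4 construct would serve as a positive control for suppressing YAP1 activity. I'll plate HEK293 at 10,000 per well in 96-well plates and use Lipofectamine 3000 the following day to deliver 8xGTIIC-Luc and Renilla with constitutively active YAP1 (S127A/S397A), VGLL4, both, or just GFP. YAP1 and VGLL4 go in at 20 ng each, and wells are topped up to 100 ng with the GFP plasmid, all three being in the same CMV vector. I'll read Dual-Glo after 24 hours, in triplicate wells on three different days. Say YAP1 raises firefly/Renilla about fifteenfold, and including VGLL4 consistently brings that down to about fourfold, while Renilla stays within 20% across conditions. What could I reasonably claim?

The 8xGTIIC reporter reads TEAD-dependent transcription, and VGLL4 competes with YAP1 for binding to TEAD. Your S127A/S397A mutant escapes the main inhibitory effects of LATS phosphorylation but still needs TEAD, so VGLL4 ought to suppress it.

The thing I'd consider in any cotransfection is whether adding a second expression plasmid simply reduces expression of the first, through competition for uptake or transcription machinery. That would require the combined wells to carry a greater load. Yours have the same YAP1 dose and total DNA, and VGLL4 just replaces 20 ng of GFP plasmid in the same CMV vector, so that load is matched.

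Could the denominator be responsible? Going from fifteenfold to fourfold is a 3.75-fold drop, and a Renilla shift of 20% comes nowhere near that. Steady Renilla also argues against substantial cell loss or a general shutdown of expression. Seeing the effect on three separate days makes a transfection mishap unlikely too.

As for its size, the signal falls by about 73%, or about 79% of the YAP1-induced increase above baseline. That leaves a comfortable assay window. I'd average the triplicates within each day and report three independent experiments.

You can claim that VGLL4 reproducibly suppresses TEAD reporter activation by constitutively active YAP1 in HEK293 cells by roughly three quarters, and that your construct is a suitable positive control for this assay.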